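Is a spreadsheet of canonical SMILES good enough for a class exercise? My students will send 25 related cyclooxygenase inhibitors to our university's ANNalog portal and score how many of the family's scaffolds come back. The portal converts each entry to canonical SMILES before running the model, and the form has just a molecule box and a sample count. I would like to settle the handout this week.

Yes, it is. Spelling matters when your own string reaches a model trained on randomised, aligned pairs. Leading with the family's core can then multiply scaffold recovery, and making the output start with that core can add more.

Neither is possible through your portal. A carefully reordered entry would be converted into the same string as the one in your spreadsheet, and the form has nowhere to enter starting tokens. Put the canonical SMILES in the handout and have everyone request the same generous number of samples.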